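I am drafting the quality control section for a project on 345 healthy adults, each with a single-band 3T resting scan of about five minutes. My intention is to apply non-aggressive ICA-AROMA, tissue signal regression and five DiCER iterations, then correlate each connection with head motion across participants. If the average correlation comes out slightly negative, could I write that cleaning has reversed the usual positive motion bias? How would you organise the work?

Run ICA-AROMA about ten times with different random starts, and take each run separately through the whole remaining pipeline. In scans like yours, ICA finds different components each time, which changes the cohort's motion-connectivity correlations (QC-FC). Having 345 people does not cancel this. DiCER widens the spread, and five iterations can roughly double the range of mean QC-FC and flip its sign, the very thing you want to interpret.

1. Give every run the same preprocessed images and participant list.
2. Within each run, complete tissue regression, DiCER, filtering and connectivity estimation.
3. Correlate every edge with mean framewise displacement across participants. Calculate that run's mean QC-FC and its dependence on the distance between regions.
4. Tabulate the mean, minimum and maximum of both measures across runs.

Budget roughly ten times the computation. A single fixed seed is cheaper, but it only reproduces one possible answer. Put the range in your quality control section, and describe mean QC-FC as negative only if it stays below zero across the runs.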